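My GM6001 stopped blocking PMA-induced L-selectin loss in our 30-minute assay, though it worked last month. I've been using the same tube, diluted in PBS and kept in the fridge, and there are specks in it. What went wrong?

Your GM6001 has most likely precipitated. It is poorly soluble in water, especially in the cold, so the specks are probably the drug and your cells are getting much less than you think. It can also degrade over weeks in buffer. The specks could be microbial, but discard the tube either way, since warming or filtering won't restore a known concentration.

Dissolve fresh powder at 10 mM in dry DMSO and freeze single-use aliquots at -20°C or below. On the day, dilute straight into warm medium with prompt mixing to give 25 to 50 µM. Preincubate for 15 to 30 minutes and leave it in during the PMA treatment.

One run should confirm it. Compare unstimulated cells, PMA plus vehicle, and PMA plus fresh inhibitor, with DMSO matched throughout. The inhibitor should hold L-selectin near the unstimulated level. Stop on ice and stain cold so that shedding doesn't resume once you wash the drug away.

If the unstimulated cells are also low, they are shedding during preparation, so use fresher cells and handle them gently. If they look fine but fresh inhibitor fails, check the PMA dilution and try a new lot of GM6001 or another inhibitor of ADAM17, the enzyme responsible, such as TAPI-1 at 25 to 50 µM.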